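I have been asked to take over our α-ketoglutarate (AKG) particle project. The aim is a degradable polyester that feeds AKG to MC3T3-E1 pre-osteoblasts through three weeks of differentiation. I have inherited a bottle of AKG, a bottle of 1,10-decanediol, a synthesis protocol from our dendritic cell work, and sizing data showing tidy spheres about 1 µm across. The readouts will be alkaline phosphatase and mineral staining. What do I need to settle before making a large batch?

Those readouts will come from cells that engulf the particles and receive one diol with every AKG. So I must choose the diol for tolerability, ahead of slow release. Decanediol particles can suppress differentiation and amplify macrophage inflammation, whereas 1,8-octanediol particles promote differentiation and barely affect that inflammation. I'll stir equimolar AKG and octanediol at 120 °C under vacuum for 36 hours. Smaller, more hydrophilic particles should help further. The evidence covers just two diols, so I'll require both readouts to beat untreated, diol-only and size-matched PLGA controls, and check macrophages with and without lipopolysaccharide.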